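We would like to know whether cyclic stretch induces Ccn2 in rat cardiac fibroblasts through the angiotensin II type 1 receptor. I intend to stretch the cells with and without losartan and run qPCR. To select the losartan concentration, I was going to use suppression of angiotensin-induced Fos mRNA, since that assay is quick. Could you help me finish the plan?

Select the losartan concentration by its ability to block angiotensin II induction of Ccn2 itself. In human proximal tubular cells given IL-1β, anakinra can cut IL-1β mRNA to around a tenth with Fas induction essentially preserved, probably because Fas saturates at much lower ligand levels. That finding comes from a different system, but it is good reason not to let Fos stand in for your gene.

Start with an angiotensin II dilution series, reading Ccn2 at your planned harvest time. Choose a concentration that gives full induction and covers what stretched cells might encounter, allowing for local exposure above what the medium shows. Then compare vehicle, losartan alone, angiotensin II alone and the combination.

If Ccn2 stays up, see whether higher, nontoxic losartan doses help. Until one does, a negative stretch result is uninterpretable, however far Fos drops.

If Ccn2 falls to near baseline, an unchanged stretch response would argue against needing this receptor, without ruling out angiotensin II itself. Use that concentration for the stretch experiment.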